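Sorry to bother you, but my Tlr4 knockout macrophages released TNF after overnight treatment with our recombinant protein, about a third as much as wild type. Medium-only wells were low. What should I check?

My best bet is a second bacterial contaminant in the protein, especially if it came from E. coli. Lipoproteins signal through TLR2 and would explain the residual TNF, while the two thirds lost in the knockout could well be endotoxin. I wouldn't credit either part to the protein yet.

In one plate, test both genotypes with ultrapure LPS at 10 to 100 ng/mL, Pam3CSK4 at 100 ng/mL, your protein, its storage buffer and a mock purification from empty-vector cells. Include protein digested with proteinase K and then heated, with an enzyme-only control. Collect at four to six hours as well as overnight to limit secondary effects.

The knockout should ignore ultrapure LPS and respond normally to Pam3CSK4. Standard LPS often contains lipoproteins, so avoid it here. If ultrapure LPS works, regenotype the cells. Activity in the mock preparation, or surviving complete digestion, points to contamination, and inhibition by a TLR2 blocking antibody would identify the route. Loss after digestion is less conclusive, since flagellin and some lipoprotein activity are also sensitive.

Measure endotoxin too, aiming below about 0.1 EU/mL in the well, but remember that this assay misses lipoproteins. Triton X-114 phase separation reduces both, and size exclusion removes aggregates. If activity persists, try protein made in mammalian cells, which is the best test of a real TLR4-independent effect.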